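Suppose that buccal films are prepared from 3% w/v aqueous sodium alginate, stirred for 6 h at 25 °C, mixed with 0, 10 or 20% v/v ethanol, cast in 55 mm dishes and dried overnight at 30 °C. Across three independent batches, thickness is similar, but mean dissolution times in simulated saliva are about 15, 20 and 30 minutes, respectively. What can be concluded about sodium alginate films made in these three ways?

Let's start with what solvent casting assumes. It suits polymers that stay dissolved as the liquid evaporates, and a simple dissolution test suits films that hydrate and disperse without reacting with the medium. Sodium alginate is freely soluble in water, but it is insoluble in ethanol and gels with calcium, so we should check both assumptions.

Could ethanol precipitate the polymer and leave us timing lumps? Bulk precipitation generally needs more than 10 to 20% ethanol, and the mixture becomes richer in water as it dries. Poor mixing could cause local clumps, but similar thickness and a graded trend across three batches give us little reason to suspect them. If the poorer solvent encourages chains to associate, that is a real effect of the preparation.

Could calcium in the simulated saliva crosslink the films? Some recipes contain roughly a millimolar, which could lengthen the times. However, all three films meet the same medium, and all dissolve, so we aren't making a persistent calcium gel. The absolute times may depend on the recipe, but the comparison in this medium holds.

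We might also wonder about dilution, since adding ethanol could leave up to a fifth less polymer in a fixed casting volume. That should make films thinner and quicker to dissolve, whereas ours are similar in thickness and slower, so it cannot explain the trend.

We can therefore conclude that adding ethanol to the casting solution gives films that dissolve more slowly under these conditions, taking about a third longer at 10% and twice as long at 20%, without an appreciable change in thickness. Tighter chain association is a plausible explanation, although these measurements don't establish the mechanism or the residence time in a mouth.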